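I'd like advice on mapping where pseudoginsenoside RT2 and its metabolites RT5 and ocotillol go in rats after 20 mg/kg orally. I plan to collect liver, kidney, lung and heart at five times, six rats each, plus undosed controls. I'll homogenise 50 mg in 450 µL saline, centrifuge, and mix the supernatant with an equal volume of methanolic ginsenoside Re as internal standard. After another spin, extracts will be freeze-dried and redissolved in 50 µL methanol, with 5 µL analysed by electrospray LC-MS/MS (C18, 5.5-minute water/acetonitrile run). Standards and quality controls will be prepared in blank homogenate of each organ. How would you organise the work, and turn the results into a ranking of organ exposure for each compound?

The ranking depends on each sample behaving like its standards. Co-eluting phospholipids and salt could alter ionisation in such a short run, and ginsenoside Re, being more polar than ocotillol in particular, cannot be assumed to cancel this. However, each organ is read against its own matrix. Even 50% suppression in liver would affect liver standards equally, costing sensitivity without biasing concentration. Only differences between animals remain, perhaps roughly 10–20%, which matter for near ties but not for severalfold gaps.

The first spin could also discard lipophilic ocotillol with the pellet, to a different extent in each organ. That loss should largely cancel if standards are spiked into whole homogenate and equilibrated before centrifugation. Spiking clarified supernatant would leave it uncorrected.

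The design is therefore suitable. Choose five times covering early absorption and later metabolite formation, for example 0.5, 2, 6, 12 and 24 hours. Rinse, blot, weigh and freeze organs consistently. Run each organ with its own curves, blanks and quality controls, using fixed transfer volumes and mixing time points within batches. Quality controls made from individual undosed rats will show the remaining matrix variation.

Multiply homogenate concentrations in ng/mL by ten to obtain ng/g. For each compound and organ, calculate the trapezoidal area under the mean concentration-time curve over the same interval, handling unquantifiable values consistently. Rank organs by that area, with intervals from bootstrapping whole rats within time points, and report peak concentration and time alongside. Treat unresolved differences as ties, and use molar units when comparing compounds.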